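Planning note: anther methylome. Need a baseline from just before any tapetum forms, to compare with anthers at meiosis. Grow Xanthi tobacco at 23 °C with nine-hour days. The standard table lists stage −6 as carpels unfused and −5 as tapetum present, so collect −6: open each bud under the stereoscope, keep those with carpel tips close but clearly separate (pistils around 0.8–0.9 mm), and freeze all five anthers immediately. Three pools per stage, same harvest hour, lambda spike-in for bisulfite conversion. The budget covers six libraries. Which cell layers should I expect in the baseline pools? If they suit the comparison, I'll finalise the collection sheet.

The buds will be chosen by their carpels, while the baseline is defined by a cell layer inside the anther. How tightly are those linked? The table records events that coincided in particular plants under particular conditions. Carpel fusion does not trigger tapetum formation, and their relative timing need not carry over to Xanthi at 23 °C with nine-hour days.

Even taking the table at face value, unfused carpels at −6 do not imply that every bud with unfused carpels is at −6. Fusion is gradual, and the tips may remain separate after the anther wall has begun differentiating. Selecting tips that are already close favours the late end of that interval. Does pistil length help? It makes collection consistent, but nothing here ties 0.8–0.9 mm to the absence of tapetum.

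A true pre-tapetal anther should contain epidermis, sporogenous cells and parietal layers, with developing connective and vascular tissue. These buds might instead already have endothecium, middle layer and young tapetum around the sporogenous cells. The stereoscope cannot distinguish those states.

Would that matter, given that either precedes meiosis? It would, because methylation changes accompanying tapetum formation could already be in the baseline. Three pools would repeat the same staging error, while the fixed harvest hour and lambda spike-in address other problems. The sequence data would probably not reveal the mistake, and there are no spare libraries.

I would therefore hold the collection sheet for one histological calibration on your own plants. Fix and section several buds at 0.8–0.9 mm and several in each of two or three smaller classes, recording pistil length and examining the wall layers across their anthers. If the proposed class consistently has only parietal layers, with no distinct tapetum, finalise the sheet as written. If tapetum is present in any of them, collect the largest smaller class that consistently lacks it, and put that measured size range on the sheet in place of the stage number.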